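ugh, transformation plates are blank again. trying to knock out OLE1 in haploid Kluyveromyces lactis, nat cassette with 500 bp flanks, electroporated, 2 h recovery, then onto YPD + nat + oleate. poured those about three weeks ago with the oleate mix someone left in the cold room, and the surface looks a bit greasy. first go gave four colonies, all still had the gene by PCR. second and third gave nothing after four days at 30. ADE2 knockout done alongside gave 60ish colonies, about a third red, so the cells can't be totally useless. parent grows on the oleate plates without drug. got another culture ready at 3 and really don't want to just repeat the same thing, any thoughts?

I'd suspect the oleate plates. The grease suggests separation, and old oleate oxidises. The parent makes its own, so its growth doesn't show they can rescue a knockout.

1. Pour fresh YPD + nat with 1 mM new oleate and 1% Tween 80, mixed in at 55°C.
2. Supplement today's recovery too, and extend it to 4 hours. Plate half, and the rest tomorrow. Allow a week.
3. Plate the ADE2 control on old and fresh plates. Failure only on the old ones implicates toxicity, though growth on both won't prove rescue.
4. Screen both junctions, including tiny colonies, since random integration is common in K. lactis.

If you get only ectopic integrants, use 1 kb flanks or a ku80 strain, or delete one copy in a diploid and dissect onto fresh oleate.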